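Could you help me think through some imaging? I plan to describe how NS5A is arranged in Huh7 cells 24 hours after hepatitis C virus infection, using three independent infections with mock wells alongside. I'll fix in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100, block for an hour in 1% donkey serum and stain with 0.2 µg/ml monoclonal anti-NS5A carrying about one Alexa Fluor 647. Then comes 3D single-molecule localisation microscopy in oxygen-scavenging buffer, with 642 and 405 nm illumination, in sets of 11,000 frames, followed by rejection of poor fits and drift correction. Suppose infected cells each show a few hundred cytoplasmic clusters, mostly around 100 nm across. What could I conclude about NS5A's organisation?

My first question is whether a cluster represents many NS5A molecules or one antibody blinking repeatedly. Alexa Fluor 647 reappears many times, so even dispersed protein produces little clumps, and mock wells cannot exclude that. However, with a typical lateral precision of roughly 10 to 15 nm, one dye gives a spot about 25 to 35 nm wide at half maximum. Producing 100 nm would take much poorer precision or substantial residual drift, which is unlikely after fit rejection and drift correction. I would measure widths laterally, since axial precision is worse, and compare them with isolated antibodies in the same images. Blinking could still account for the smallest clusters.

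I also wonder about Triton, because NS5A associates with membranes and lipid droplets. Extraction can distort droplets and remove some protein, but prior crosslinking should retain much of the arrangement. Creating hundreds of foci would require wholesale redistribution, whereas NS5A is already known to form puncta in living cells.

With largely empty mock wells, I would conclude that antibody-accessible NS5A at 24 hours is concentrated in numerous discrete cytoplasmic assemblies, with a few hundred detected per cell in the imaged depth and a typical apparent width of 100 nm. That width includes antibody size and localisation error. The pattern is consistent with NS5A on virus-remodelled membranes, although identifying individual clusters as active replication sites would need viral RNA labelling, and localisation counts would not directly give protein copy numbers.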